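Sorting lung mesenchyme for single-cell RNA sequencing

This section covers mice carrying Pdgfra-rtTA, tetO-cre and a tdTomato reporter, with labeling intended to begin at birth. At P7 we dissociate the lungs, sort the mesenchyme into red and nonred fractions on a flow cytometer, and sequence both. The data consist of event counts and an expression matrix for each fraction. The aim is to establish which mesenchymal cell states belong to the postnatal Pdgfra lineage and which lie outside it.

A cell can sort as nonred either because it lies outside the lineage or because it never received enough doxycycline to recombine. Nursing pups probably get too little through milk, so dosing only the dam, by food or by needle, risks sending true lineage cells into the negative tube.

1. Withhold doxycycline during pregnancy, because embryonic induction adds other lineages to the red fraction.

2. On the day of birth, give each pup its own intraperitoneal dose of 100 mg/kg doxycycline. This single injection bypasses milk and does the most to make the two fractions meaningful.

3. Work out the microliters from each pup's weight, multiplying dose in mg/kg by grams and dividing by concentration in mg/mL. For example, 100 × 1.2 ÷ 10 gives 12 µL of a 10 mg/mL sterile saline solution. Deliver it with a 30-gauge or finer needle and check for backflow, which lowers the dose.

4. Maintain the dam on 625 mg/kg doxycycline chow from P0 until the P7 sort. Exposure continues, so annotate the samples as labeled across one week.

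5. Run undosed, genotype-matched lungs through the cytometer to establish background. Red events should be rare.

6. Before making libraries, stain an aliquot for PDGFRα, gate on positive cells and record the percentage that are red. This is the efficiency. A red fraction rich in myofibroblasts describes fate only, and could arise even if most target cells were missed.

7. Postpone sequencing if coverage is poor, because missed cells will blur the comparison. Examine how the injections were given, then test repeated doses on a small scale.

8. For a new driver or organ, measure efficiency with and without the pup injection. Maternal dosing may be enough there, since the advantage in lung is only informally described and the milk explanation is unconfirmed.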